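A treatment looks weaker than it is whenever the controls get some of it from their surroundings. Legume growers, for example, often put a little nitrate in the nutrient solution. This already represses transcripts for the root nodule's oxygen carrier, so repression by a further dose is understated. Any routine ingredient can shift a baseline in this way.

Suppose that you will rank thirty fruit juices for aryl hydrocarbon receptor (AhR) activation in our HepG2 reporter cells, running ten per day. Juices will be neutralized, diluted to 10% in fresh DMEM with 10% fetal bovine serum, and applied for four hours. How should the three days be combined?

Like the nutrient solution, DMEM treats the controls, and even protected from light it can give 200–300 times the signal of phosphate-buffered saline (PBS). Unlike a fixed nitrate dose, this background wanders, because bovine serum suppresses between a third and almost all of it. Pooled fold inductions would partly rank the days.

1. Rinse off the medium and apply 100 µL of 10% juice in warm calcium- and magnesium-free PBS, in triplicate.
2. Include 10% water and a known agonist daily.
3. After four hours, check attachment and lyse.
4. Divide by each day's vehicle mean, and pool once the baselines prove low and stable.
5. Repeat key comparisons in pure adult human serum. Report each fluid separately, as the order may reverse.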